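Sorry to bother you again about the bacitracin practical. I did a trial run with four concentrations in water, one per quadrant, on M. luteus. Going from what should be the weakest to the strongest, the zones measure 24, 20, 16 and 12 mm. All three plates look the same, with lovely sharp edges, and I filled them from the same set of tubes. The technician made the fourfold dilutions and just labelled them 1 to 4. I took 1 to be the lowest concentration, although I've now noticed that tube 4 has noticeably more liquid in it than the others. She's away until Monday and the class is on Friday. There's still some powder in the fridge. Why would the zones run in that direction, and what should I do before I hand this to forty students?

Almost certainly tube 1 is the strongest and tube 4 the weakest, and your practical is working well. In a serial dilution, every tube gives up some liquid to the next except the last, so the extra volume in tube 4 marks it as the most dilute. Read that way, your zones shrink by a steady 4 mm per fourfold dilution, just the straight line against log concentration that you want students to find. The three plates agree because they came from the same tubes.

Before Friday, I would confirm this with one overnight or two-day run:

- Look for the technician's notes or the stock label, since the zones tell you the order but not the actual concentrations.
- Make a fresh stock in sterile water at the strength in your protocol. If none is given, 10 units/mL is a reasonable trial value, calculated from the units per milligram on the bottle. Let the bottle warm up before opening it.
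- Make three fourfold dilutions by carrying 1 mL into 3 mL of water, mixing and changing tips each time. Label them with their concentrations.
- Test these alongside the old tubes and a water blank, using the same agar, volume and incubation as before. Matching the zones will also give you approximate strengths for her tubes.

If there isn't time for that, use your fresh series for the class, since you know its order. Her tubes would also serve, if they have been kept cold, relabelled with relative concentrations of 1, 1/4, 1/16 and 1/64 for tubes 1 to 4.

For forty students, work out the volume needed and add about half again. Bacitracin loses activity in solution at room temperature, so make the class batch on Thursday and refrigerate it. Give each bench its own aliquots, and photograph your trial plates beside a ruler so that anyone whose lawn fails still has zones to measure.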